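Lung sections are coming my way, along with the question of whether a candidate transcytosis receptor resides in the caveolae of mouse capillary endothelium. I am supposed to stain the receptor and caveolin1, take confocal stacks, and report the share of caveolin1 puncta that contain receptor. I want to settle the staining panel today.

Even STED can mislead here: on unroofed fibroblasts, an overexpressed dynamin2 mutant concentrated at clathrin sites overlaps almost as many caveolae as genuinely caveolar EHBP1, about one in five. That figure may not hold in lung, so I need my own baseline. I'll add clathrin and compare caveolin1 puncta far from it with equally distant, same-sized endothelial patches lacking caveolin1. Confocal may not separate enough puncta, leaving the question open. Any clear excess needs correlative electron microscopy of the endogenous receptor. I'll order the clathrin antibody and reserve tissue for electron microscopy before assigning a location.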